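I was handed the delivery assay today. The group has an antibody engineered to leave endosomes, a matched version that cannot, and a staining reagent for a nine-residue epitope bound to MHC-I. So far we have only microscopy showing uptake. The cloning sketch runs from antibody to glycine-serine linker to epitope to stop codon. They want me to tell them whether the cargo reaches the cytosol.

What would force this epitope to visit the cytosol before it appears on MHC-I? In the sketch, nothing would. The proteasome's C-terminal cut is what ties presentation to that compartment, and the stop codon makes the cut unnecessary. An epitope with a finished end can load surface molecules while still attached to an antibody. Most of my signal could arise that way. Controls would reveal the problem, but only recloning would remove it.

My main change is therefore to continue the source protein's sequence for 13–16 residues after the epitope. One extra residue should block outside loading, but with fewer than seven I risk getting no presentation at all, probably because the proteasome removes short tails poorly. I will also put about 15 native residues upstream, since an epitope joined directly to the linker may not be presented.

These numbers come from a single epitope and platform, and the upstream length was never optimized. I will make tails of 7, 10, 13, and 16 residues and apply each near 4 µM, for 3 hours at 4 °C and separately for 18 hours at 37 °C. I want the strongest warm staining among constructs with no cold staining.

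Then I need to establish the route. The same insert on the escape-deficient antibody should give background, as should the active fusion on receptor-negative cells with the right HLA. Knocking out the peptide transporter TAP should cut staining substantially.

Finally, I will run a T cell assay at 0.2–1 µM and inhibit the proteasome, ERAP1, and ER-to-Golgi transport separately. Each treatment should nearly eliminate activation while sparing the response to pulsed minimal peptide. A partial drop would suggest mixed routes. I will read interferon-gamma, because drug toxicity would confuse a lysis measurement. If all of that holds, I can report cytosolic delivery.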